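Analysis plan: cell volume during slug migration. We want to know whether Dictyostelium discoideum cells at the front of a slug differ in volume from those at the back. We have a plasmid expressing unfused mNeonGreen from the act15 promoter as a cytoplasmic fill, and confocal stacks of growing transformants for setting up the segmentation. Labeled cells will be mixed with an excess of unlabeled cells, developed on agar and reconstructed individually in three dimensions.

Most people would mix the cells straight away and outline whichever ones glow. However, mNeonGreen with its own C-terminus free can lose most of its fluorescence by the slug stage, possibly through degradation. The few cells that stay bright would look like the intended sparse labeling, and our volumes could come from an unrepresentative minority.

We will therefore proceed as follows.

1. Use Achilles for the fill, because the fluorophore has to stand alone. Image it with 488 nm excitation and a GFP emission filter.
2. If an outline marker is needed, decide which end tolerates a tag. For Lifeact, build mNeonGreen, a linker, Lifeact and then the stop codon. For a partner that must come first, use Achilles. Compare any untested partner in both mNeonGreen orientations and as an Achilles fusion.
3. For a separate color, choose mScarlet-I or mTurquoise2, since mCherry and mTagBFP2 can aggregate in slugs.
4. Consider coaA for more even expression than act15, without expecting it to rescue the original fill.
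5. Develop the Achilles and mNeonGreen lines without unlabeled cells, matching vector, promoter and imaging settings. Inspect whole slugs for dark regions and aggregates, and confirm cell boundaries with an independent marker.
6. Measure background-subtracted intensity in growing cells and in the front and back of about ten slugs per line. Calculate retention as median slug intensity divided by median growing-cell intensity. A value far below that of Achilles points to the fluorophore or its position.
7. Only then dilute a broadly labeled line, segment its cells and compare front and back volumes within each slug.

The evidence for this loss is narrow, and laboratories report mixed results, so step 6 will decide whether it applies to our strain. Rescue by reversing a fusion is established only for Lifeact.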